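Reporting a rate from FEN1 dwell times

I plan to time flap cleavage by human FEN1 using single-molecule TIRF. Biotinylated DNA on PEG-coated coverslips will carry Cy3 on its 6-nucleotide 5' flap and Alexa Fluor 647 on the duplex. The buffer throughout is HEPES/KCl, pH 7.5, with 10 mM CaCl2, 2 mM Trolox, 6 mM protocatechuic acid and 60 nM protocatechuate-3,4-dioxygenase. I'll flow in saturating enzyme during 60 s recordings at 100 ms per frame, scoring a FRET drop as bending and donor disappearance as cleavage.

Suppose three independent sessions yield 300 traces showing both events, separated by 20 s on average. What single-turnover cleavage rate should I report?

Consider what a FEN1 molecule meets when it enters your chamber. At saturating concentration it quickly finds the junction and bends the DNA, giving your FRET drop. Its active site then needs magnesium to hydrolyse the backbone, but the only divalent metal supplied is 10 mM calcium. Calcium supports binding and bending while supporting essentially no cleavage, which is why it is used to trap FEN1 on intact substrate. Since the buffer never changes, the enzyme spends the whole recording sitting on uncut DNA, or leaving and rebinding.

Meanwhile, the Cy3 on that flap is being excited continuously. Trolox and the oxygen scavenger delay bleaching, but some donors will still go dark within 60 s, looking just like released flaps. With magnesium, FEN1 normally cuts a good substrate within a fraction of a second of bending it, so bleaching over tens of seconds would be a small correction. Here it should account for nearly all the events. Your 20 s interval is roughly a hundred times longer than expected for cleavage, and it is also shaped by selecting traces that lose their donor before the movie ends. Three sessions under similar illumination would reproduce it well.

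You shouldn't report a cleavage rate from these data. The reciprocal, 0.05 per second, would mainly reflect photobleaching and your recording window. Replace the calcium with about 10 mM MgCl2, start recording before the enzyme arrives, and shorten the frames to roughly 10 to 50 ms, since the bent state may last only one or two of your current frames. Keep calcium as the non-cleaving control at the same illumination, and confirm magnesium-dependent product on a denaturing gel. The new dwell times will give a single-turnover rate covering the steps from bending to flap release.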